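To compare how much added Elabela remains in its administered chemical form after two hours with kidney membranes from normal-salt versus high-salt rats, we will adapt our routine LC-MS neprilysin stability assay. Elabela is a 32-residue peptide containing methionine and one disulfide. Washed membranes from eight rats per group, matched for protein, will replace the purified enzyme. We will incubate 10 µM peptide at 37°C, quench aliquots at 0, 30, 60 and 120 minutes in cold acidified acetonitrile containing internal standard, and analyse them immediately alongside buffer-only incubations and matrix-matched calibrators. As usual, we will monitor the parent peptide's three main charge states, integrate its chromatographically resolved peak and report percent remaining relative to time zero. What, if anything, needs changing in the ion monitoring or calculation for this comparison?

Moving from purified neprilysin to membranes gives the peptide more ways to change, so let's see whether the parent signal still means what you want. Methionine could oxidise, adding 16 Da and taking material out of your monitored ions. That would confuse a measurement of proteolysis, but you're asking how much remains in the administered form. Oxidised peptide should count as lost, as should peptide cut by other proteases.

The disulfide is a closer call. Reduction adds only 2 Da, or 0.4 m/z at a charge of five, so the isotope envelopes would overlap. But washing removes most soluble reductants, opening the ring should shift retention, and you're integrating a chromatographically resolved parent peak. That leaves little route for reduced peptide to be counted as intact. Cold acid and immediate analysis also limit thiol exchange after sampling.

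Could the measurement favour one diet group? High-salt membranes might differ in lipids or binding even at equal protein, changing recovery or ion suppression. Each incubation is divided by its own time zero, though, so a constant proportional difference cancels, while the internal standard and matrix-matched calibrators cover drift and response. A shift in charge distribution is largely absorbed by following the three main states, and any stable remainder cancels in the same ratio.

Then there's loss unrelated to the membranes, which your buffer-only incubations will show. You wouldn't subtract it, because it still affects how much original peptide remains. And although 10 µM might partly saturate some enzymes, both groups get the same concentration, so the comparison holds at that dose.

I don't see anything that needs changing. Monitor the same three charge states, integrate the resolved parent peak and report percent remaining relative to time zero, as planned.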